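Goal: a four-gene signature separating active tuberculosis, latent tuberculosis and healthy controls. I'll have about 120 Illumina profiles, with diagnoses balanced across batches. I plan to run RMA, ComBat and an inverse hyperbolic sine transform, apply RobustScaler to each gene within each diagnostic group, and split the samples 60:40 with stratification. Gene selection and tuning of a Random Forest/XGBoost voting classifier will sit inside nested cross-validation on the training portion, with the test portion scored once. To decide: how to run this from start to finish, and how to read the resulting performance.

RobustScaler subtracts a median and divides by an interquartile range. Applied within each diagnostic group, it gives every gene a median of zero and an interquartile range of one in all three groups. A gene strongly induced in active tuberculosis thus loses the very difference that makes it useful. What remains is distribution shape, noise and artefacts of group-specific scaling, which trees may exploit. Each test sample is also transformed using its own diagnosis, so neither nested cross-validation nor scoring once protects the result. A new patient could not be processed at all without knowing the answer.

Running ComBat before splitting also lets test data influence training. With balanced batches this is probably a much smaller problem, although including diagnosis as a covariate would leak labels again. Separately, RMA is designed for Affymetrix probe sets, so Illumina arrays need an appropriate equivalent, such as normexp background correction, quantile normalisation and a log transform. An additional inverse hyperbolic sine is unnecessary on logged values.

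As written, the pipeline will most likely select unstable genes and perform poorly, near the one-third balanced accuracy expected by chance. Any high score would suggest label-dependent artefacts and could not be read as diagnostic ability. Instead, make the stratified split first, giving about 72 training and 48 test samples. Within each training fold, learn the normalisation reference, batch adjustment, four genes and tuning, and apply them to held-out samples without their labels. Drop the scaler, which trees do not need, or fit one across all training classes together. Refit on the full training set, freeze the pipeline and score the test set once. Report the confusion matrix and per-class sensitivity and specificity, allowing roughly 20 percentage points either way on sensitivities from about 16 samples each. Active disease should separate best, with latent infection and health overlapping, and an external cohort is needed to establish transferability.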